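The Pichia pastoris (Komagataella phaffii) strain X-33 is commonly treated as wild type, but it grows more slowly when histidine is left out of synthetic complete medium. The shortfall is greatest during the first day and persists over the culture as a whole. If you trust the "His+" label and omit histidine when measuring a reference growth rate, you risk underestimating what the strain can do. Growth on a dropout plate shows only that a strain manages without a nutrient, and not that it grows at full speed.

X-33 descends from the histidine auxotroph GS115. At position 557 of the biosynthetic enzyme His4, their ancestor Y-11430 (CBS7435) has a conserved cysteine, GS115 has arginine, and X-33 has glycine. A partly disabled His4 is therefore a possible explanation for the slow growth. X-33 also retains over 70 other mutations from GS115, which could contribute.

Whatever the cause, include histidine when measuring X-33 growth in defined medium. It improves growth in synthetic complete medium, although you shouldn't count on it giving the maximum rate. The effect isn't established in minimal medium without other amino acids, or in defined glycerol or methanol media. Nor is it settled how much of the gap is a longer lag and how much is a lower exponential rate.

So check in your own medium. Grow replicates of your stock and Y-11430 with and without histidine, sampling often enough to separate lag from rate, which is the slope of ln(OD) against time during exponential growth. If only your stock improves, it has a histidine limitation of its own. If both improve equally, suspect a general nutritional effect. If neither improves, histidine is not detectably limiting there. The dose needed isn't established, so see whether a higher one improves growth further. Run the same comparison, with the relevant nutrient, for other strains restored from auxotrophs, where the question remains open.

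Supplemented X-33 is still not equivalent to its ancestor. Even on rich medium, it is more sensitive to the cell wall dye Congo red. Y-11430 is the appropriate unmutagenized reference for this lineage, though it does not represent the whole species.

If you need the lineage's wild-type growth rate, measure Y-11430. If you need the rate of X-33 itself, supply histidine unless your comparison shows no benefit, and report the strain and supplement with the result.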